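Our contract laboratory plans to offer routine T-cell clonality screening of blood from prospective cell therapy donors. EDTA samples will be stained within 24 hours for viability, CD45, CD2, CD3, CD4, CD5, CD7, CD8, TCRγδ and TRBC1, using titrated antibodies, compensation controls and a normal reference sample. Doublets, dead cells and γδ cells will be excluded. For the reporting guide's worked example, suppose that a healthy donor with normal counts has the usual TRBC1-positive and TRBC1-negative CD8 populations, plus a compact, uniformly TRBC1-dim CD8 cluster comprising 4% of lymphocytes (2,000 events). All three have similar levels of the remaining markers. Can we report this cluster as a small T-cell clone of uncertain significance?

We start with why TRBC1 says anything about clonality. Each αβ T cell uses either TRBC1 or TRBC2, so a polyclonal subset picked out by other markers should contain both. When such a subset is uniformly positive, negative or dim, we have evidence of restriction. Small CD8 clones are common in healthy people, so the proposed reading is plausible.

Could the cluster be noise or debris? With 2,000 events we can dismiss counting error, and dead cells, doublets and γδ cells are already excluded. Fresh samples, titration and compensation make a general staining failure unlikely, particularly with the usual positive and negative populations resolved in the same tube.

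Now we try drawing the gate without TRBC1. We can't, because the cluster matches its neighbours on every other marker. We have selected cells for being TRBC1-dim and then taken their uniform dimness as evidence of clonality. A compact peak suggests that they share some staining property, but that need not be a single rearrangement.

CD3 sharpens the problem. It travels to the surface with the receptor, so a clone that was dim through receptor downregulation should also be CD3-dim. These cells have ordinary CD3, which points to less antibody bound per receptor. A clone with an unusual receptor could do that, but so might polyclonal cells sharing a feature that affects binding, including weakly cross-reacting TRBC2 cells. Our panel cannot separate these possibilities, and a reference sample from another person cannot settle them for this donor.

We therefore risk teaching staff to label healthy donors as clonal on an ambiguous staining pattern. We should word the example as a TRBC1-dim CD8 population with clonality not established, and reserve the clone designation until receptor rearrangement testing of the sorted cluster supports it.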